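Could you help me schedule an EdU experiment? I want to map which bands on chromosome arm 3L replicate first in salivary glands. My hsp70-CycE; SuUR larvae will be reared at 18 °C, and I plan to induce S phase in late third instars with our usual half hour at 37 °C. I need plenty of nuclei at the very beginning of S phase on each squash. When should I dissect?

In these glands, the pulse temperature determines how closely together nuclei enter S phase. After 37 °C they straggle in over roughly two to three hours, so any dissection time gives you few fresh starters. Change your pulse to 30 minutes at 35 °C, using larvae about to pupate, and let them recover at room temperature. Every gland will have very early nuclei 70 minutes after the pulse, and all nuclei will be replicating by 90. For your 3L map, dissect at 70 minutes, label in 4 µM EdU for 7–10 minutes, and fix immediately.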